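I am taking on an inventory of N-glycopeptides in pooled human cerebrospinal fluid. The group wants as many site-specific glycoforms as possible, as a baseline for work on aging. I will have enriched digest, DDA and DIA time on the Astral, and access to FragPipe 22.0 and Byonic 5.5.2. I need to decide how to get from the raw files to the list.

Normally I would build a default glyco-N-DIA library, but in plasma that step removes almost half the identified glycopeptides, leaving them unsearchable. Going straight to Byonic roughly doubles the matches there. I don't know whether those figures carry over to spinal fluid, so I will count unique peptide-glycan pairs before and after export at the same confidence cutoff to measure my own loss. For the inventory, I will collect DIA in 3 Th windows and search it directly in Byonic, using MS1 to assign up to two precursors to each scan.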